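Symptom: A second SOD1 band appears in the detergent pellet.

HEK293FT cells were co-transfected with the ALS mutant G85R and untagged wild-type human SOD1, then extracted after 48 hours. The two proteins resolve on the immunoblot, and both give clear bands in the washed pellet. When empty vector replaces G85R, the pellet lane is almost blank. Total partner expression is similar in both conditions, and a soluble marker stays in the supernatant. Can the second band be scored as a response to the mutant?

A pellet collects insoluble protein whatever made it insoluble. This causes trouble when a partner pellets unaided, as the overexpressed SOD1 monomer F50E/G51E does, even though fluorescent fusions of the human version look soluble. Your partner is untagged wild type, and it stays soluble with empty vector, so score the band as usual. Divide its pellet signal by its supernatant signal and compare the ratios with and without G85R across independent transfections. Report a reproducible rise as mutant-dependent insolubility, which is consistent with recruitment but does not prove shared aggregates.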